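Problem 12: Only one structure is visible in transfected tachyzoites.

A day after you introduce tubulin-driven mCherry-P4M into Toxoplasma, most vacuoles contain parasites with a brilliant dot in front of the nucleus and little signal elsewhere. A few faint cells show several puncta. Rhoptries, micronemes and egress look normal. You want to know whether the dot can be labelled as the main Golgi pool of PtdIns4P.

Likely cause: The probe has produced the dot. Highly expressed P4M makes small vesicles carrying dense granule cargo accumulate beyond the Golgi, probably by sequestering PtdIns4P. Egress and the other secretory organelles are spared, so they offer no reassurance.

Remedy:

1. Stain transfected and probe-free parasites for GRA3, and include the non-binding mutant P4M K568A. This cargo comparison is the decisive test, since the mutant would lose its own dot whether the pool were native or induced.
2. Using only the GRA3 channel, classify granules as dispersed, clustered or absent. Count at least 50 vacuoles per condition in each of three replicates. Clusters should be rare in controls.
3. Co-stain for the trans-Golgi marker TgSORTLR. An induced dot overlaps well with GRA3 and poorly with TgSORTLR.
4. Remap with the weaker binder GOLPH3, or use your faint cells. In either case, bin by total fluorescence and keep the range where granules resemble those of probe-free parasites.

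Expect a stack beside the nucleus and small apical puncta. Report these pools without ranking their sizes, and call the cluster probe-induced.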